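Counting particles in electron micrographs is supposed to reveal whether a plant geminivirus has assembled its characteristic twin shell. Unfortunately, mutants that cannot join the halves still produce separate shells lying side by side, probably linked by DNA. Unless someone examines the seam, failures are tallied as successes.

Biochemists meet something similar in septins, proteins that attach to membranes. After purification from bacteria, their filaments can carry orderly beads that look like parts of the protein. The beads are probably leftover lipid, which a chemical test should reveal. In both fields, a familiar shape is accepted as proof of identity, although something else can wear it.

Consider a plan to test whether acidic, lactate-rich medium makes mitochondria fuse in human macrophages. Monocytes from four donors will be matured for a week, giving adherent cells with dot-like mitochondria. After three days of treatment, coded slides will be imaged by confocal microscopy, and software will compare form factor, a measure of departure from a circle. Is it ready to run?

Here, too, shape is the only witness, and coding the slides cannot stop software from confusing similar shapes. A tubule is the true twin shell or protein domain. The counterfeit is a dot sprouting a bud, its neck too fine for the microscope to resolve. A circle scores the minimum of 1, while a short rod and a budded circle can each score about 1.5. The team could report joining when the mitochondria were splitting.

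The plan needs an addition, because in cells that start with dots, a rising form factor can accompany fragmentation, probably through such budding. Testing composition would be useless when both candidates are mitochondria, but size can distinguish them. The team should fix matching cultures for electron microscopy on the same day and measure 100–150 mitochondria per condition at their widest span, across donors. Longer profiles with unbroken tubules would support elongation. A higher score with smaller profiles should be reported as "consistent with fragmentation".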